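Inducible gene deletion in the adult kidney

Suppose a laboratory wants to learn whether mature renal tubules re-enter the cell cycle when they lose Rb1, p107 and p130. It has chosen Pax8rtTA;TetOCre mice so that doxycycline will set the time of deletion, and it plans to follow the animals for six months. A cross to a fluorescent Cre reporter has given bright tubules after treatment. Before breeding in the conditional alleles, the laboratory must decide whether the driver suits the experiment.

A driver must be tested wherever the planned mutation could do harm. Examining only the organs associated with its promoter falls short, because the Cre transgene can be active elsewhere. Pax8rtTA;TetOCre recombines in thymic epithelium without doxycycline, and the change passes to every daughter cell. Loss of RB family function in these cells frees E2F, raises Foxn1 and drives proliferation. The thymus can then grow enough to obstruct breathing fatally within a couple of months.

Proceed in five steps.

1. List the sites of driver expression, known leak and possible disease. Here the list must include both kidney and thymus, with oviduct and uterus as further checks in females.
2. Divide age-matched reporter mice into treated and never-treated groups, starting with about six each. Give doxycycline at 2 mg/mL in drinking water for two weeks, and confirm that this induces your target.
3. Collect identical tissues from both groups. The untreated thymus matters most, since it distinguishes leak from off-target induction.
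4. Stain thymic sections for keratin or EpCAM, and divide labeled epithelial cells by all epithelial cells. Thymocytes would swamp a whole-organ measurement. Assess every other organ separately.
5. If the thymus is labeled, pilot the full genotype with and without doxycycline. Watch breathing, and compare thymus weight and histology with Cre-negative littermates through six months. Normal thymus size in reporter mice gives little assurance, because their RB proteins are intact.

Overgrowth calls for an earlier endpoint or another validated kidney driver. Reducing the dose cannot prevent an event that needs no drug.

The consequences depend on the alleles. Deleting Rb1 alone may be milder because p107 and p130 can compensate, while subtler immune effects remain untested. Published evidence for the leak is limited, so each colony needs its own measurement.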